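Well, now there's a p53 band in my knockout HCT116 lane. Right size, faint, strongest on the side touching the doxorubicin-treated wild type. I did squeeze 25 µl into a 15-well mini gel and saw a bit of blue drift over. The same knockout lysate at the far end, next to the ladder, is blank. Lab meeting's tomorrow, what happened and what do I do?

That's almost certainly spillover from the wild-type lane. Most 15-well mini gels hold about 15 µl per well, and doxorubicin induces so much p53 that a trace will show. The lopsided band fits, and the same lysate being blank farther away says your knockout is fine.

If there's time, rerun today with 10 to 12 µl per well and a lane of 1× sample buffer between genotypes. An hour or two in primary at room temperature is usually enough for p53. Include doxorubicin-treated knockout if you have it, as that's the most convincing control.

Otherwise, show the uncropped blot tomorrow, point out the overflow and the clean distant lane with its loading control, and say a repeat is coming.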